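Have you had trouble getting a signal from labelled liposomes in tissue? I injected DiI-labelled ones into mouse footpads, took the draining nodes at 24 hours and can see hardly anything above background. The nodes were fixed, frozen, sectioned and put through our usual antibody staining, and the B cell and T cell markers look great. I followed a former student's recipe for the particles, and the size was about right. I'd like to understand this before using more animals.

My first suspect is the staining protocol washing out the DiI. It sits in lipid and isn't anchored by formaldehyde, so Triton, Tween, acetone or alcohols can remove it while your antibody markers still look excellent.

You can test this on spare tissue. Cut neighbouring sections, mount one in PBS and image it immediately, then put the other through your usual staining. Use identical settings, with an uninjected node for background if you have one. Look at the subcapsular sinus and medulla, where liposomes tend to collect, since follicles and T cell zones may be nearly dark.

If only the untreated section is bright, drop the solvents and detergents, including any in the blocking buffer. Most B and T cell surface markers stain without them. Use an aqueous mountant and image the same day. If you must permeabilise, photograph the DiI first or switch to the fixable analogue CM-DiI.

If both are dark, check the particles and optics by imaging a drop of diluted stock with a TRITC filter or 561 nm laser. Correct size doesn't prove labelling, so also dissolve an aliquot in ethanol and compare it with DiI standards. About 0.1 to 0.5 mol% is usual, while several percent can self-quench. A pink extrusion filter with a pale suspension suggests lost dye, so remake them with DiI fully dissolved alongside the lipids before drying.

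Bright particles with dark, untreated sections point to drainage or sampling. Check that you took the popliteal node, and examine the footpads if you kept them. Cationic particles and those much above 200 nm tend to stay at the injection site, whereas neutral or mildly anionic ones around 100 nm or smaller drain better.

Only then would I try one or two more mice, imaging the nodes whole and fresh before processing, with the opposite node as a control.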